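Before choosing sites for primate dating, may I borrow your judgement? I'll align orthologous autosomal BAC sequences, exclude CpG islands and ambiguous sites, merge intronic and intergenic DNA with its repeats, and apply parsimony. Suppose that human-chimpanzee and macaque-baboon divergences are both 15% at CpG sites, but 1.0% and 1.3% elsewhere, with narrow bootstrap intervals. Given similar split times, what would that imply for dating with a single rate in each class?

What I notice first is that Alu repeats are rich in CpGs, so your CpG class will draw more heavily on repeats than your other class does. Could pooling create the contrast? Repeats, introns and intergenic DNA do differ somewhat in rate, but a difference shared by both species pairs largely cancels when you compare them within a site class. You would need very different sequence mixtures in the two pairs, or a large lineage-specific effect in one component. Orthologous regions in these primates share most of their repeats and gene structure, and neutral introns and intergenic DNA evolve at similar rates. A modest shift in their proportions would not plausibly produce a 30% gap, so I am comfortable with pooling.

Given similar split times, the non-CpG rate is about 1.3 times as high in the macaque-baboon pair, while the CpG rate is about equal. That fits CpG changes arising mainly from methylcytosine deamination, which accumulates with time, and other changes depending more on generation length.

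A single non-CpG rate calibrated on human-chimpanzee would make the macaque-baboon split about 30% too old. Calibrating the other way would make the human-chimpanzee split about 23% too young. A single CpG rate would correctly give them similar ages. For these comparisons, I would choose CpG sites for a single-rate clock and allow lineage-specific rates for the rest.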